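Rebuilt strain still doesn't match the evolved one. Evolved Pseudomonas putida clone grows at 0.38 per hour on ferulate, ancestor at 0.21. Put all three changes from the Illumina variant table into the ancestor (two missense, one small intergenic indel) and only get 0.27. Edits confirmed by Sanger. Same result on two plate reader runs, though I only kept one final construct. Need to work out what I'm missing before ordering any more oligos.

My best bet is a change that the variant table missed, such as an amplification, IS insertion or large deletion. I'll go back to the existing reads first, running breseq on the evolved clone and ancestor and checking unassigned junctions, marginal calls and depth across the genome. Extra copies of the ech, vdh and fcs region or vanAB, or an insertion in a regulator, would be good candidates.

If the intergenic indel is a short duplication, I may have rebuilt only an IS target-site duplication, since even breseq can omit the element between the copies. I'll look there for clipped reads matching IS ends and amplify the evolved clone and ancestor with my existing Sanger primers, extending for several extra kb. An IS would typically add 1 to 2 kb.

The next possibility is that my single construct picked up a harmful mutation during editing or retained the editing plasmid. Sanger at the edits and repeat plate runs wouldn't necessarily reveal either. I'll check for the vector marker and compare all three strains on glucose or succinate. A defect unique to the rebuild would point to the construct, though normal growth wouldn't clear it. Making two or three independent constructs with my existing oligos is the stronger test.

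Preculture differences are less likely but cheap to exclude, so I'll pregrow all three on ferulate, inoculate from exponential phase and confirm the rates in flasks, since clumping can distort plate readings.

If the reads and PCR show nothing and independent rebuilds also give 0.27, I'll send all three strains for long-read sequencing. I'll grow the evolved clone on ferulate for that DNA prep, because amplifications can collapse without selection.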